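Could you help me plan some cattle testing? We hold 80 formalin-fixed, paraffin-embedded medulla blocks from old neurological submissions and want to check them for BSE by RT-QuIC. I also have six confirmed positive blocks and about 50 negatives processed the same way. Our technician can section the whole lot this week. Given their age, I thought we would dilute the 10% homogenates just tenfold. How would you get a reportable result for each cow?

Your loading equals 10⁻² tissue. Dewaxed brain usually escapes inhibition there, but some laboratories get reactive negatives, also at 10⁻³.

Have your technician fit a new blade before defacing each block and again before taking sections. Titrate your positives and all 50 negatives from 10⁻² to 10⁻⁸. Recut and retest questionable samples with the same precautions, as carry-over can reproduce while random reactions often vanish.

Afterwards, judge every cow at the single dilution giving the cleanest separation. Begin with 10⁻⁴ (your homogenate at 1:1,000), but let the cattle controls decide, because that value comes from human tissue.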